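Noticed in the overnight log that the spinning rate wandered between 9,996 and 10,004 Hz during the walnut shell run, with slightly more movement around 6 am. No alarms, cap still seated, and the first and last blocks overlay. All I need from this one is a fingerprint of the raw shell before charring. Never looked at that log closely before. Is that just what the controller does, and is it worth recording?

Yes, that's normal controller behaviour, and your fingerprint is fine to use. A wander of 4 Hz at 10 kHz is only 0.04%. The main peaks stay where they are, and the first spinning sidebands move by just 4 Hz, which is invisible against walnut shell lines typically a hundred hertz or more wide. Your first and last blocks overlaying confirms that nothing important changed.

The extra movement around 6 am was probably a small change in air pressure or temperature as the building started up. It would only deserve attention if later runs showed swings of tens of hertz, sudden dips or steadily worsening control.

One line in your notebook is enough: "MAS at 10,000 ± 4 Hz, first and last blocks superimposable." Keep the log with the data as an example of a healthy run, and simply quote 10 kHz in the methods.

Go ahead and sum all the blocks. For the comparison after charring, keep a little raw shell and use the same spinning rate if you can. The char will be much more aromatic, so expect more prominent sidebands, 10 kHz either side of the peak near 128 ppm. Work out where those fall at your field so you don't mistake one for surviving aliphatic carbon.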